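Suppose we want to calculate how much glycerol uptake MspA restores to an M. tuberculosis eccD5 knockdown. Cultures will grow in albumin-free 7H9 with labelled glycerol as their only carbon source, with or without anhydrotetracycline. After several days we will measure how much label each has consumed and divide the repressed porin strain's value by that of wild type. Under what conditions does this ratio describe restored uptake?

Consumed label is U = ∫q(t)X(t)dt, where q is uptake per unit biomass and X is biomass. For roughly constant q, U = qA, with A the area under the biomass curve. Hence:

U(porin)/U(wild type) = [q(porin)/q(wild type)] × [A(porin)/A(wild type)].

Anything that selectively delays the porin knockdown lowers the second factor and imitates poor uptake. Standard glycerol 7H9 does this even without repression. Its zinc and copper each suffice to inhibit the strain, while its iron does not. Wild type with MspA grows normally, so using it as the denominator cancels nothing.

Dividing by A corrects for biomass, but cannot guarantee that q is normal in inhibited cells. We must therefore remove the inhibition, and because either metal suffices, both must go.

Assemble the base without zinc sulfate, copper sulfate, ferric ammonium citrate, sodium citrate or albumin-dextrose, and supply 0.5% glycerol and 0.01% tyloxapol. The porin knockdown then grows about like wild type, whose own growth is reduced. We will accordingly measure U and A for both strains in this medium and compare U/A.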